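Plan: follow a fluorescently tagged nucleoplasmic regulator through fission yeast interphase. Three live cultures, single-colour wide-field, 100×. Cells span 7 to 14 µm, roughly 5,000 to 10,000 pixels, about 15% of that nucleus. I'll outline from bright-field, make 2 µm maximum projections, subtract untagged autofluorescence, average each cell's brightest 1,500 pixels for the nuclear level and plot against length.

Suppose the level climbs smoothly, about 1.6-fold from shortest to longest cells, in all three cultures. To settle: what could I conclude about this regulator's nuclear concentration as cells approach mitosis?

Your comparison depends on the selected pixels representing the same compartment in short and long cells. Using brightness in place of a nuclear marker is reasonable for a clearly enriched nucleoplasmic protein, but the fixed count is a problem. At 15% of cell area, the nucleus covers about 750 pixels in your shortest cells and 1,500 in your longest. Your brightest 1,500 pixels will therefore be half cytoplasm at 7 µm and almost entirely nucleus at 14 µm.

Suppose nuclear brightness stays constant at four times the cytoplasmic level. The shortest cells would read the average of 4 and 1, or 2.5, and the longest would read 4. That is a smooth 1.6-fold rise with no change in concentration, and stronger nuclear enrichment would push it towards twofold. Subtracting autofluorescence does not remove this dilution, and all three cultures would reproduce it because they share the same geometry.

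Nuclear depth also differs between the cells. Wide-field imaging collects light from above and below the focal plane, so a larger nucleus can look brighter at the same concentration, even in a maximum projection. Doubling the projected area implies a diameter about 1.4 times as large. The brightness gain would probably be smaller than that, but it acts in the same direction.

You could not conclude that nuclear concentration rises as cells approach mitosis. The likeliest reading is that most or all of the climb comes from the measurement, and it is fully compatible with constant concentration. Reanalyse the images using the brightest 15% of each cell's pixels, or a small region well inside each nucleus, and expect the trend to flatten substantially. Before interpreting any remaining rise, compare it with a nucleoplasmic reference of constant concentration imaged the same way, or confirm it in confocal sections with a nuclear marker.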